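Two tubes of serum receive equal numbers of the same washed probiotic E. coli. Bacteria raised in rich broth can die while those raised in minimal medium multiply, for reasons still unknown. Washing removes the old medium, but leaves the physiology it produced, a limitation of any assay on living cells.

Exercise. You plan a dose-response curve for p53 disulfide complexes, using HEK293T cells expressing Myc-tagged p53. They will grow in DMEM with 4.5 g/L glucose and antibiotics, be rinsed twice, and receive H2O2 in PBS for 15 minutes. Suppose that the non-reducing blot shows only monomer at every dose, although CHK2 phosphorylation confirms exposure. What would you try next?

Solution. Your rinses correspond to the bacterial wash, and leave the effects of the DMEM in place. For p53, growth in high glucose suppresses the complexes, probably because the cells have ample NADPH to reverse oxidation. The flat curve would therefore understate how readily p53 can respond, and might push you towards needlessly harsh doses.

Repeat the same doses on cells cultured in 1 g/L glucose, replacing the PBS with low-glucose medium during treatment. It is the earlier culture that must change, as buffer alone gives no rescue. The evidence is limited and the adaptation period uncertain, so pilot overnight and several days. Include untreated cells in both media and a 200 µM diamide control. Expect peroxide-induced bands roughly as strong as diamide's, and confirm that reductant collapses them to monomer.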